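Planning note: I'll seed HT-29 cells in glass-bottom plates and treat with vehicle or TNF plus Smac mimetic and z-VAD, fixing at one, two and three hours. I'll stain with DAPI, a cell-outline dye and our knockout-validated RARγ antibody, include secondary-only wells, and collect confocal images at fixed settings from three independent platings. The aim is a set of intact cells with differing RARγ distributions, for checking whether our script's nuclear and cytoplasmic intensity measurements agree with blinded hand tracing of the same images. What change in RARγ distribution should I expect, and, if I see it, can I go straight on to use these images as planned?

We start with RARγ mostly nuclear in vehicle cells, as expected for this receptor. TNF, Smac mimetic and z-VAD drive HT-29 cells toward necroptosis, and our recollection is that some RARγ moves into the cytoplasm over the first few hours. We would therefore expect a falling nuclear-to-cytoplasmic ratio that varies between cells, although the extent and timing are uncertain.

Could the cells die too quickly to be useful? Necroptosis in this line develops asynchronously over several hours, so we may have swollen, ruptured or detached cells by three hours. The one- and two-hour wells should still offer plenty with clear nuclei and continuous outlines. Even a small well holds thousands of cells, and we would hand trace perhaps a few hundred in total. Selective loss would bias a biological time course, but it hardly limits our supply.

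Could the apparent shift be something other than export? Swelling, nuclear leakage or fixation could each change the ratio appreciably. However, the script and the tracer receive the same pixels, so their agreement can be tested whatever caused the distribution. Knockout validation and secondary-only wells already address antibody specificity, and the boundaries come from DAPI and the outline dye, so they do not depend on where RARγ goes.

Can we resolve the compartments? An HT-29 cell is roughly 15 µm across with a nucleus near 10 µm, leaving a rim of two or three micrometres against a lateral confocal resolution of about 0.25 µm. That is adequate. Where the rim is thinner or cells crowd together, boundary placement will matter more, and any resulting disagreement is exactly what this comparison should reveal.

None of these poses a material risk to the stated aim. If we see the expected range of distributions in intact cells, we can go straight on to compare the script with the blinded tracings.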